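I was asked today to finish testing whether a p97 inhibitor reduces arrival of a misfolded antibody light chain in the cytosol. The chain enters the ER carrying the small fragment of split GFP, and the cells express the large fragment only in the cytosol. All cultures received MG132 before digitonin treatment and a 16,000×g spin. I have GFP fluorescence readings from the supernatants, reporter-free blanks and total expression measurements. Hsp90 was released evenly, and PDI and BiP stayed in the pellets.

Do I need to clear these samples further? If I were blotting for light chain, I would, because vesicles survive this spin in the supernatant and a blot counts their contents along with free protein. Clean PDI and BiP lanes would not settle that.

But my readout is fluorescence, and the large GFP fragment is only in the cytosol. A chain still sealed inside a transport vesicle cannot meet its partner and stays dark. The vesicles can sit in the well without adding to my signal, so ultracentrifugation and protease protection would not fix any error here.

I will proceed with the readings I have. I will subtract the reporter-free blank, normalize to total light chain expression, confirm comparable levels of the large fragment, and divide the inhibitor value by the vehicle value within each experiment. A decrease means that less tagged chain accumulated in the extractable cytosol under MG132. As usual, I will confirm signal peptide cleavage before attributing that pool to retrotranslocation.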